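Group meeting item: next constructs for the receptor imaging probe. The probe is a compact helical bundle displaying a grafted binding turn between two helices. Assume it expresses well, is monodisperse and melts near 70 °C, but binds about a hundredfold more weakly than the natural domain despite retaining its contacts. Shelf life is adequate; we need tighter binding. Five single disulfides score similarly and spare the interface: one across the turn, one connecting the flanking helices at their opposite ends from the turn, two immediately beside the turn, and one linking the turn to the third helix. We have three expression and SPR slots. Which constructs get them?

Why would the same contacts bind a hundredfold more weakly? That is nearly 3 kcal per mole. The turn may be too mobile, or the scaffold may hold it in the wrong shape. A disulfide helps only if it favours the bound shape.

Is global unfolding the cost? With melting near 70 °C, almost all the protein should be folded, so extra stability alone buys little. Aggregation seems unlikely in a monodisperse sample. Direct clashes are a small concern, because every candidate spares the interface.

That tempts me to drop the distant disulfide and spend all three slots around the turn. What would that assume? It assumes that the fault lies in the turn, and that the flanking helices already sit correctly. Do the data show this? They do not. A bundle can melt high and run as one species while its helices slide or splay. Those helices set the spacing and angle of the turn's ends. Three failed local constructs would not tell me that their packing was the problem.

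Could a distant link change binding, then? I think it could. Helices are fairly stiff, so tying their far ends can restrict their register and angle while leaving the turn room to fit. A link at the turn constrains it more directly, but small geometric errors there can lock in a poor shape. Similar design scores cannot settle which effect wins.

Which candidates overlap most? The two beside the turn largely test the same idea as the one across it. The link to the third helix tests something different, namely how the turn sits against the bundle.

I would give the slots to the disulfide across the turn, the one joining the far ends of the flanking helices, and the one linking the turn to the third helix. I am moderately confident in that spread, but unsure of the winner. I would confirm that each bond has formed before interpreting its SPR result.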